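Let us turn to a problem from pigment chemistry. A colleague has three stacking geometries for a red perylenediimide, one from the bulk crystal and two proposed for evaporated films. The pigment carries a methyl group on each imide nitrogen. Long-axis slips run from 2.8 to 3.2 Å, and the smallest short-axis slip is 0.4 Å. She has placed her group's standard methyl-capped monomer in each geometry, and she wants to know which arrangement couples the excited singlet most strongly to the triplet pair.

When does a small cap mislead us? It does so when the real molecule has a longer chain lying over its neighbour's π core, as can happen at slips like these. Cutting that chain back to hydrogen or methyl appears to remove a contact that matters, and the coupling can change up to about twofold while excitation energies barely move. For such a molecule we would keep at least ethyl.

Now look at what her pigment carries. Its real substituent is methyl. Her standard model is the whole molecule, and every contact within the real pair is already there. She should go ahead exactly as she intended. An ethyl group would add atoms that the material does not have, and there is no longer chain to test against.

So we follow the ordinary route. We hold each dimer at its given slips and spacing. We calculate the monomer in its ground state, its excited singlet and its triplet, and also as a cation and an anion. CASSCF(8,8) is a sensible first choice.

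From these we assemble the dimer configurations for nonorthogonal configuration interaction. An electron can move in either direction, giving two charge-transfer configurations. We mix both into the singlet excitations and then, separately, into the triplet pair. Take the most care here, because this mixing typically increases the coupling by an order of magnitude.

Call the resulting initial and final states i and f. With H for Hamiltonian elements and S for overlap, the coupling is V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Work it out for both exciton combinations, since the dark one can be much the stronger.

She can then order the three geometries by coupling. If she also wants relative rates, she compares V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy less the singlet energy, with dynamic correlation included. No allowance for truncation is needed.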